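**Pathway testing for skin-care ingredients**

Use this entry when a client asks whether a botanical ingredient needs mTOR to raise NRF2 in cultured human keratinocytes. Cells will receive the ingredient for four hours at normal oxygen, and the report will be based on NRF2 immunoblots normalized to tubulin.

Testing with PP242 alone is customary but can falsely implicate mTOR. In normoxic HEK293T cells it blocks drug-induced NRF2 accumulation, unlike Torin1, rapamycin, or serum and amino acid starvation. Off-target activity is likely, though stronger mTORC1 inhibition could explain it.

1. Test all four against vehicle, with and without ingredient, because outcomes differ across labs and keratinocytes need their own check.
2. Blot phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473, since Torin1 must inhibit at least as strongly for a fair comparison.
3. Credit mTOR only when both active-site inhibitors and genetic disruption block induction.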